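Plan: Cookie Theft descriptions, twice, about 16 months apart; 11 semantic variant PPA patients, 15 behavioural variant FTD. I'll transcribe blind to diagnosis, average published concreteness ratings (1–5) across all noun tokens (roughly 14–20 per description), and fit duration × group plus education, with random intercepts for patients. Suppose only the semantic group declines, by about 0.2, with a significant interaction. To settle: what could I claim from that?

My score starts with a patient recognising something in the picture and finding a word for it, so I first ask what never reaches the average. An object that is skipped, or called "it", contributes no noun. A noun missing from the norms also drops out, although this everyday scene should be well covered once I reduce plurals to their base forms. Losing a few typical nouns would barely move the mean, and omissions would lower it only if the more concrete ones went preferentially.

Next I count tokens, so could repetition create the effect? With about 17 nouns, a fall of 0.2 is roughly 3.4 rating points in total, or two to three tokens each dropping by 1.5. One repetitive patient could manage that. But to shift the mean of eleven, that patient would need to fall by more than two points, which is implausible. Stable habits are absorbed by the random intercepts, and erratic repetition mostly adds noise. Repetition would have to grow in the same direction across much of the semantic group, and that would itself be a real change in their speech.

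Finally, I ask what a lost word turns into. If "stool" and "jar" both become "thing", I have most of my 0.2. That is quite plausible in semantic variant PPA. It leaves the measured decline intact, but vaguer words also tend to be more frequent, so the score cannot separate loss of concrete knowledge from a retreat to general vocabulary.

I could therefore claim that, over about 16 months, the nouns used in this picture description became less concrete in semantic variant PPA, and changed more than in behavioural variant FTD, adjusting for education. That fits progressive semantic degradation. I would stop short of claiming that abstract knowledge is spared or that the behavioural group is perfectly stable.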